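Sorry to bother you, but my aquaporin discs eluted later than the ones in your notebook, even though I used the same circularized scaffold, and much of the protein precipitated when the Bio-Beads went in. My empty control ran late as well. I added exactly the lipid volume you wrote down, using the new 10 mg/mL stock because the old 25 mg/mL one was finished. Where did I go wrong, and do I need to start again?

The stock change is almost certainly the cause: the same volume gave you only 40% of the lipid. Underfilled discs run late, as your control did, and aquaporin left without enough lipid precipitates as the detergent goes. I'd start again, since the precipitate is unlikely to recover.

- Use 2.5 times the notebook's lipid volume, and subtract the extra from the buffer.
- Keep the final detergent concentration as before, counting any in the new stock. The mixture should be clear before you add protein.
- If total detergent has to rise, increase the Bio-Beads proportionally.

Run a small empty assembly first, and commit more aquaporin once it elutes at the notebook position. If it still runs late, check that the stock is fully dissolved and remeasure the scaffold concentration.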